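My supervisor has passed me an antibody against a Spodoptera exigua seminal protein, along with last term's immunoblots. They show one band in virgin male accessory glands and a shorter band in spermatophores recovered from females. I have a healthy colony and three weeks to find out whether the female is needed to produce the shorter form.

Those spermatophores met both sexes' enzymes, so they cannot settle this. I assumed that interrupting copulation would leave half a spermatophore, but these males finish it alone.

I will part virgin pairs gently at five minutes, keep each male until his spermatophore is complete, then snap-freeze it and extract with protease inhibitors. I will blot it beside natural spermatophores and virgin tissues from both sexes. A shorter band there would suggest a male protease. Such cleavage is known for only one protein, so mine needs its own test.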